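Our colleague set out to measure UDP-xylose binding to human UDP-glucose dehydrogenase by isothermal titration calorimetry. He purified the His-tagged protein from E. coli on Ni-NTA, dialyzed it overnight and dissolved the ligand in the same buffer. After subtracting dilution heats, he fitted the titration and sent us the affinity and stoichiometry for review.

This enzyme leaves E. coli with roughly three quarters of its sites occupied by UDP-4-keto-xylose, which dialysis cannot clear. The inhibitor that causes lags and inflated Km values in assays will also distort his binding fit. He should wash a fresh column-bound batch with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak passes. The wash is established on cobalt, so he should check for protein loss from Ni-NTA. Before titrating again, he should boil and centrifuge a concentrated, dialyzed aliquot and confirm negligible supernatant absorbance at 262 nm.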